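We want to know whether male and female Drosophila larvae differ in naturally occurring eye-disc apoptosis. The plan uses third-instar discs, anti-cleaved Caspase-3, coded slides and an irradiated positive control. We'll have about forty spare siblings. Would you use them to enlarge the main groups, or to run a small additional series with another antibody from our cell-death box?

Consider what would support a low reading. Your only evidence of sensitivity comes from deliberately damaged material, and a test can recognize damage while overlooking routine turnover. Extra samples then make an underestimate more precise. Here, Caspase-3 could light up irradiated discs, leave both sexes nearly unlabeled, and persuade you that neither has appreciable death.

Run the additional series, and make the antibody anti-cleaved Dcp-1 at 1:200. It can detect apoptotic progenitors just in front of the furrow where Caspase-3 shows little. Not every lab finds them, for reasons still unknown, so your own untreated discs must decide the choice. Add phalloidin to place the furrow, and measure the labeled proportion of the eye field anterior to it with unchanged settings. If Dcp-1 shows specific signal, compare the sexes with it. If it doesn't, say "little detected with either marker" and avoid "no apoptosis".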